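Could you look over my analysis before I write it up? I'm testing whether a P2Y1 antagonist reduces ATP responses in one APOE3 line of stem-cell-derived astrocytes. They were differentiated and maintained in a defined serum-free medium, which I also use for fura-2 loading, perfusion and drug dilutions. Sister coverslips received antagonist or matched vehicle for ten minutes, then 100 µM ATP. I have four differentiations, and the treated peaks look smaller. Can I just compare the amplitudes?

Yes, a standard paired comparison suits this experiment. The bath becomes a concern when astrocytes grown in serum lose it just before imaging. In immortalized APOE3 cells, that change can enlarge ATP peaks within minutes and conceal their difference from APOE4 cells. Your cells live in a defined medium and stay in it on the microscope, so nothing has been withdrawn. Keep that medium and proceed as follows.

1. Correct both wavelengths for background and compute the 340/380 ratio.
2. Subtract each cell's pre-ATP ratio from its peak, using the same response window in both groups. Note whether the antagonist shifted the baseline.
3. Reduce the data to one vehicle mean and one antagonist mean per differentiation, because cells sharing a coverslip are not independent replicates.
4. Run a paired test on the four pairs, and plot them alongside the estimated reduction and its confidence interval.

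If the reduction holds up, you can report that the antagonist lowers ATP-evoked calcium peaks in this line under its normal culture conditions.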